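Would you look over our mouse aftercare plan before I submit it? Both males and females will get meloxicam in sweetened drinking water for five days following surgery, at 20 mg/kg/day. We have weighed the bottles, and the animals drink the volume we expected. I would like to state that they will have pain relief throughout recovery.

Please change the drug or route with your veterinarian first. Your mice will take most of their dose overnight, and meloxicam then halves about every 2.3 hours. Six hours without drinking leaves roughly a sixth, so daytime levels can drop below the estimated therapeutic range, though resulting pain is unproven. This course also risks gut injury and severe illness, with females most vulnerable. Consider carprofen, cover surgery separately, and confirm pain relief for your operation. Before claiming continuous coverage, measure plasma at the ends of both the dark and light phases.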